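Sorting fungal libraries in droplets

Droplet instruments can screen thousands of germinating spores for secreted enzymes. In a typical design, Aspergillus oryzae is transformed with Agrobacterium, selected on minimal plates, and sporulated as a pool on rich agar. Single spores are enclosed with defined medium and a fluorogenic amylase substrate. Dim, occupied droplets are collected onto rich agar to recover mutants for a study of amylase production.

A spore that lacks an essential nutrient also leaves its droplet dim, so the sorter concentrates auxotrophs. Earlier minimal selection does not guarantee their removal, possibly because bacteria and untransformed hyphae feed them there, an explanation still untested. Purify recovered clones from single spores and exclude bacterial contamination. Compare equal inocula of washed spores with the parent in separate cultures of rich, minimal and droplet media. For clones needing rich medium, add nutrients in pools, then singly. Recovery of both growth and fluorescence points to a nutritional cause.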